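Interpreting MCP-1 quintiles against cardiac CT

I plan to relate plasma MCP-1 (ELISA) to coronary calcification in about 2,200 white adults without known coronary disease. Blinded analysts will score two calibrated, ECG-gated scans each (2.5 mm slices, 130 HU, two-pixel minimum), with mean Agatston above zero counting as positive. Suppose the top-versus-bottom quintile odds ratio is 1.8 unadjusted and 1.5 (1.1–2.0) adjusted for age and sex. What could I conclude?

Agatston scoring was developed on gated electron-beam scans of adult coronary arteries, and relies on calcium exceeding 130 HU while soft tissue and noise stay below it. These gated, calibrated adult scans largely meet that condition. The exception is large bodies, where noise can push two pixels over threshold, and averaging does not help because either scan can make the mean positive. Since MCP-1 tends to rise with adiposity, such errors could inflate the association.

The required error is large, however. At a prevalence near 50%, an odds ratio of 1.5 represents roughly ten percentage points. About a fifth of calcium-free people in the top quintile would need to be falsely positive, beyond the rate in the bottom quintile. With analysts restricting lesions to the coronary arteries, and probably modest differences in body size between quintiles, that is unlikely. Errors unrelated to MCP-1 would tend to weaken the association.

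Confounding matters more. Age and sex already remove about 30% of the log odds ratio, and smoking, adiposity, diabetes and kidney function could plausibly explain much of the remainder.

The supported conclusion is that people in the top MCP-1 quintile have about 50% higher odds of detectable coronary calcium than those in the bottom quintile, at the same age and sex, with an interval from slight elevation to doubling. This is a modest cross-sectional association, which does not establish causation, added predictive value or independence from conventional risk factors. The next step is adjustment for those factors, including body mass index, together with a trend test across all five quintiles.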